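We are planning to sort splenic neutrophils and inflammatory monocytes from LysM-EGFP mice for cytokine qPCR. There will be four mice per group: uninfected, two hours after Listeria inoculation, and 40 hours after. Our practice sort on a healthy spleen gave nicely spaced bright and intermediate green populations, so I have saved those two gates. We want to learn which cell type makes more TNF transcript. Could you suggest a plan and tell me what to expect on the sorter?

Sort on surface markers, because at 40 hours you should expect the two EGFP histograms to lie nearly on top of each other. Green intensity tracks lysozyme promoter activity, which can change as cells mature or become activated. Your saved gates would collect mixtures and could hide a real difference in TNF.

1. Run a pilot with uninfected mice and both time points, using the dose and spleen preparation planned for the sort. Hold the instrument settings constant.

2. Stain for CD11b, Ly6G and Ly6C. Among live, single, CD11b-positive cells, take Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Leave EGFP out of these definitions.

3. Calculate median neutrophil EGFP over median monocyte EGFP in each animal. Expect a severalfold ratio at rest and something near one at 40 hours. The gap may well persist at two hours, but the evidence is too limited to give an onset, so measure it.

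4. Quantify the overlap. Give both histograms the same bins, divide each by its total event count, and sum the smaller of the two values across bins. If the cell types are equally abundant, even the best brightness rule mislabels a fraction equal to half this sum.

5. Inspect the controls. If healthy EGFP peaks fail to separate, review your staining and settings first. If they separate, and antibodies still resolve both infected populations, merged green peaks are probably real.

6. Compare each population with its own uninfected level. Monocytes that brighten would contaminate your bright gate, whereas neutrophils that dim would fall out of it.

7. Collect every group with the antibody gates, so that cell identity means the same thing throughout. Label any material sorted only on EGFP under overlapping conditions as myelomonocytic, and do not assign its TNF signal to either subset.

Repeat this validation if you move to liver, another infection or another reporter.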